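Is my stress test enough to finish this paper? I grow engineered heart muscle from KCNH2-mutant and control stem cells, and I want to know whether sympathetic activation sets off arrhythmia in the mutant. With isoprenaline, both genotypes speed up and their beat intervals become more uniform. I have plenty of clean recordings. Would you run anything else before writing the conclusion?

An isoprenaline trace shows how muscle answers a uniform beta stimulus, and leaves out neuronal firing, local release and co-transmitters. KCNH2 variants can make sympathetic neurons themselves hyperactive, so tissue that steadies with the drug may turn irregular when its nerves fire. You need to add variant-carrying neurons and stimulate them, which takes about twelve weeks.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
2. Give 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5. Add 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Confirm PHOX2B, TH and DBH.
3. Seat a day-40 organoid between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts). Culture for six weeks in 1:1 neural and cardiac media. Build all-control, all-mutant and control-muscle/mutant-neuron tissues, the last to isolate the neurons' effect.
4. Titrate calcium to half-maximal contraction and record a baseline. Add 100 nM atropine, since cholinergic neurons are present too, then 30 µM nicotine.
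5. **Analyze the first 30 seconds**, because the effect can be brief. Compare interbeat-interval standard deviation with baseline and between genotypes, distinguishing extra beats from smooth acceleration.
6. Separately test 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Neuronally triggered irregularity can resist propranolol. Mexiletine may suppress it, but acts on both cell types, and this dose exceeds clinical levels.

Coupled controls should show nicotine acceleration that propranolol reverses. Expect about a third not to respond, so make spares and report nonresponders. Check direct nicotine effects in neuron-free mutant rings, desensitization by repeating nicotine without mexiletine, and afterdepolarizations by voltage recording.

Support is limited to few variants in one background. If you cannot test yours this way, publish the adrenergic response and leave sympathetic triggering unresolved.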